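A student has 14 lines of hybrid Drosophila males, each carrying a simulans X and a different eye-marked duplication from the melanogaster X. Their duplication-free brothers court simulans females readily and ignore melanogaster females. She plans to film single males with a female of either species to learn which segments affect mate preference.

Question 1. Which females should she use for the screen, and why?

Answer: She should divide each line's males equally between F1 hybrid females and simulans females. Rejection of melanogaster probably rests on several redundant cues, so a segment can alter preference while courtship of those females stays at zero. F1 females carry the melanogaster pheromone but are rejected less firmly. A pilot should confirm that they are sometimes courted but disfavored, and that hybrids with the whole melanogaster X prefer them.

Question 2. One line courts simulans females half as often as duplication-free males do. Has its preference changed?

Answer: That comparison cannot tell her. Carriers tend to court much less whichever segment they hold, possibly because of the marker or the duplication itself. She must compare the two targets within the line.

Question 3. What identifies a candidate?

Answer: She subtracts the fraction courting simulans females from the fraction courting F1 females. A candidate has a positive difference that passes Fisher's exact test with Holm correction and stands apart from the other lines. Negative regions remain possible, because duplications miss recessive donor alleles.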